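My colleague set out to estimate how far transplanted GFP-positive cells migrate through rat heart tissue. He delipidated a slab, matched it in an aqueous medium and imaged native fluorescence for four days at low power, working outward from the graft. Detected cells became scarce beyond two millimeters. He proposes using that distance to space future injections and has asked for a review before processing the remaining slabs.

The distance may be too short. Outer fields were recorded last, and GFP loses brightness over days even at low power, so distant cells may have gone undetected. Reimage the starting field to look for that loss. For the remaining slabs, include 1% (w/w) EDTP (Quadrol) during index matching, in the embedding gel and throughout imaging in the bath. It strengthens fluorescence and limits fading without abolishing it. Since multiday evidence is limited, compare adjacent slices with and without it over four days. Settle the injection spacing only after remeasuring migration.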